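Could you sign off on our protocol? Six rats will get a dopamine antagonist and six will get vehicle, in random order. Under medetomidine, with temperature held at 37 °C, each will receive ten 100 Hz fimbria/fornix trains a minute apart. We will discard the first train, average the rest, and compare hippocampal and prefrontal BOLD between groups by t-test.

You are discarding the opening response and assuming that everyone is alike afterwards. But a first stimulus can switch some subjects into another state, and deleting its record removes the evidence while leaving the consequences.

Here, about half of identically stimulated rats show a long-lasting first hippocampal response, probably a sign of afterdischarges. Their second and third responses look reduced, their late hippocampal responses are larger, and prefrontal activation can be weaker. Your groups could easily contain four such rats and two, which could mimic or mask the antagonist's action.

Revise the plan before running it. Expect about half the animals in each class, so roughly twelve per group if you need six per comparison. Keep the first train, and have someone blind to treatment classify each session by whether its hippocampal signal recovers promptly. Average only trains five to ten, each as percent change from the preceding 12 seconds. If both classes are large enough, fit amplitude ~ treatment × state to compare drug and vehicle within each. Report class counts and the all-rat result as well, since a drug that changes the state can bias within-class comparisons.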